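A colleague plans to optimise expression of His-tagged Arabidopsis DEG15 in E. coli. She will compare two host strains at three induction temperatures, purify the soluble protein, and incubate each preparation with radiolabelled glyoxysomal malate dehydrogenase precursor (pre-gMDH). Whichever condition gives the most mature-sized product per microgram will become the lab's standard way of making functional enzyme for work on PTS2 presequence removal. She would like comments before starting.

The expression matrix is sensible, but the score could reward the wrong activity. Bacterially made Arabidopsis DEG15 is reported to mature pre-gMDH while leaving thiolase and citrate synthase precursors intact, and an unrelated protease has been described as cutting pre-gMDH at the same site. A strong gMDH band therefore does not establish specific PTS2 processing.

She should give every preparation all three precursors, with buffer-only reactions and a catalytically inactive DEG15 purified in parallel. A preparation passes when all three yield mature-sized bands that the controls lack.

She should not immediately discard one that cuts only pre-gMDH, because the other two might cleave poorly in her assay. She should rerun it beside non-denatured cotyledon extracts from wild-type and deg15 knockout plants. If only the wild-type extract matures those two, her preparation is deficient or lacks a plant factor, and she needs another enzyme source or experiments in plants. If the wild type fails, or the knockout cuts equally, the preparation stays unjudged and the work moves to plants.

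I recommend running the matrix and ranking yields only among preparations that pass.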